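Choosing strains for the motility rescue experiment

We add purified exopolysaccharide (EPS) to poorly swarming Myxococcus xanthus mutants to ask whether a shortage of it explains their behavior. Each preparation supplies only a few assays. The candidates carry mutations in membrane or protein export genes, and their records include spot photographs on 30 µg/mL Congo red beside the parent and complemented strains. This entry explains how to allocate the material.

Picking the palest spots is customary, but it can waste material on EPS-normal mutants whose growth Congo red inhibits. Complementation rescues those too.

1. Titer each candidate and the parent with and without dye, because dense spots hide losses. A dye-to-plain ratio below the parent's indicates sensitivity.
2. Check EPS independently on separate calcofluor white (50 µg/mL) and trypan blue (20 µg/mL) plates, alongside an EPS-deficient control.
3. Prioritize mutants that stain weakly on both despite comparable growth, even if they are also sensitive, because they show a shortage to correct.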